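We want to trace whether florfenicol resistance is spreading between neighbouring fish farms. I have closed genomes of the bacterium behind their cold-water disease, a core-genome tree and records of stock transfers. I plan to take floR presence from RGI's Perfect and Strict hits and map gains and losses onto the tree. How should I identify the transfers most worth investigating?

Secure the floR calls first, because each missed carrier can create a false loss or erase a link between farms. In *Flavobacterium psychrophilum*, the 2023–2024 online RGI labels an intact variant of about 99% identity as Loose, its bitscore being just under the cutoff. Perfect and Strict lists leave it out unless nudging is on.

1. Put a public carrier of that variant through your intended settings, through RGI with `--include_loose`, and through ResFinder.
2. If your settings alone miss it, try rescreening with Loose hits. You could begin with at least 80% identity and 80–120% of reference length, revising those limits as needed. Check that alignments span most of the reference, and compare with ResFinder, imperfect matches included.
3. Map the checked calls onto the tree, labelling them as gene carriage. Mildly reduced susceptibility also occurs without detectable floR.
4. Find closely related carriers on different farms and compare them with the stock records.

Investigate first the transfers that connect those carriers, and hold off ranking any until your screen recovers the control.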